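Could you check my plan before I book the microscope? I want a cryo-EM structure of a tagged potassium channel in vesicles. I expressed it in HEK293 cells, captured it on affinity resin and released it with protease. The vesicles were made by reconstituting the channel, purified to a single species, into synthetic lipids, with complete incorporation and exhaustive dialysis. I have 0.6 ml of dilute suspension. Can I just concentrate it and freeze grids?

Yes, concentrate it and freeze. What decides this is how your vesicles were made.

Extra cleanup matters when vesicles are broken directly from cells and captured on resin. Even after long washes, those eluates can image poorly, probably because stray proteins, protease and small fragments raise the background. They should go over a size-exclusion column, with the void peak used for grids. You built your vesicles from pure protein and synthetic lipid, incorporated all the protein and dialysed the product. That small material is already absent, so a column would cost sample with little to remove.

Concentrate at 4 °C in a 100 kDa centrifugal filter, aiming initially for about 30 µl, and keep the tube on ice. Glow-discharge holey carbon grids, apply 2.5 µl at 4 °C and 100% humidity, and plunge into liquid ethane after blotting. Try blot times from 2 to 5 seconds, with and without ultrathin continuous carbon. Collect on whichever grid gives well-spread, intact vesicles in thin ice.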